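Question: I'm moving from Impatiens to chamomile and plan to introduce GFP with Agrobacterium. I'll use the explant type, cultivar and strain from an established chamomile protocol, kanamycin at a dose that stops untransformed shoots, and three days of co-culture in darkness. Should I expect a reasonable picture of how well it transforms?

Best answer: Most people would worry about escapes, but your kanamycin dose already stops untransformed shoots.

A single customary cutoff can mislead by counting latecomers as failures. Methane-producing cultures, for instance, can inexplicably take weeks longer on isotope-labelled hexadecane, so the normal harvest catches them unfinished. For that to happen, the material must be slower than the schedule assumes. Impatiens walleriana bud clusters are: three days gives very little, and they need six or seven on nearly dry filter paper.

You, however, are using chamomile, which does best at about three days, and you are keeping its established conditions. So yes, expect a representative result. Co-culture for three days, transfer to your selection medium, and score the percentage of inoculated explants that fluoresce.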